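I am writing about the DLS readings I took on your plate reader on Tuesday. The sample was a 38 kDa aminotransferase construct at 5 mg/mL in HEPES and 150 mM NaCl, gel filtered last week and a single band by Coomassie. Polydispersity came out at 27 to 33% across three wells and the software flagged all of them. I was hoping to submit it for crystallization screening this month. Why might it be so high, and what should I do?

The likeliest cause is a small amount of aggregate formed since gel filtration, or dust in the wells. Scattering rises so steeply with size that a trace of large material can inflate the reading, and a Coomassie gel would not show it. A value of 27 to 33% is above the 20% or so usually hoped for, but many such samples crystallize, so I would still plan to submit this month.

First, spin an aliquot at top speed in a cold microfuge for 15 minutes, or pass it through a 0.1 µm filter. Load from the top of the liquid into clean wells, spin the plate briefly to remove bubbles, and include filtered buffer as a blank. If polydispersity falls to about 20% or less, simply spin the sample before screening.

Look at the size distribution too. Most aminotransferases are dimers, which for yours would mean a radius of roughly 3.5 to 4 nm. A peak there with a separate one at tens of nanometres or more indicates aggregate or dust. A single broad peak suggests a mixture of oligomers, which DLS cannot resolve. In that case, measure at 1, 2.5 and 5 mg/mL, since a radius that grows with concentration points to reversible association. Slow exchange can escape this test, so also rerun a little on gel filtration. If last week's pool now gives distinct monomer and dimer peaks, separate them just before screening or freezing and submit both, as only one may crystallize.

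If it stays broad, check the cofactor. Aminotransferases can lose PLP during purification, leaving a less stable mixture of apo and holo enzyme. A yellow colour, or absorbance near 410 to 430 nm (330 nm for the amine form), shows that some is bound. Try adding 0.1 to 0.2 mM PLP, protected from light, and in separate wells test 300 mM NaCl, 5% glycerol and 1 mM TCEP.

Should aggregate persist, repeat the gel filtration in the best buffer, keep only the centre of the peak, concentrate to about 10 mg/mL, and submit it fresh or flash frozen. If that peak is symmetrical and the protein stays clear, go ahead even if the software still flags it.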